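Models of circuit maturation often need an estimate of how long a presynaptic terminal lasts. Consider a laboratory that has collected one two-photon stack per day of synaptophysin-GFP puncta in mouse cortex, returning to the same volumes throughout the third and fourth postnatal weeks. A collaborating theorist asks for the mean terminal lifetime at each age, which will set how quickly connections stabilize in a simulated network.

These stacks cannot supply that parameter. A lifetime calculated from overnight disappearances assumes that surviving terminals keep their positions, but immature puncta move, split and merge within minutes. Each relocation registers as a death and a birth, shortening the apparent lifetime. Because travel declines with age, the simulation could reproduce a stabilization that merely reflects reduced movement. Large puncta also move, so a size cutoff does not rescue the estimate.

Constrain the model with net density instead. Count puncta in 3D with fixed settings, omitting sessions with bone regrowth or shifted punctum brightness. For each field, calculate D = count/volume and percentage change as 100 × (D₂ − D₁)/D₁. Tell the theorist that very different lifetimes can yield the same density curve.

Following individual puncta requires new recordings at each age, with stacks every 30 seconds for up to 30 minutes. These measure movement, splitting and merging, but are too brief to establish lifetimes of days. The size of the lifetime bias is unknown, although such movies can reveal whether puncta stray beyond a proposed matching radius.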